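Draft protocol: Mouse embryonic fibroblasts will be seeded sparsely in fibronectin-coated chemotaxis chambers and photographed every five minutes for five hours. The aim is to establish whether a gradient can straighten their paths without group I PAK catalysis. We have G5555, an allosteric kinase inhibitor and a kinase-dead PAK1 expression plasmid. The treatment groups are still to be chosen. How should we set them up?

Comments: All three tools fill the cell with an intact but inactive enzyme. Such a molecule can go on assembling partners, sometimes more stably than before, so apparently independent tools may share one gain of function.

Here, inactive PAK is thought to accumulate and drive surplus PI3K signalling, which may overwhelm the gradient. Every tool could then make catalysis look essential, although blocking PI3K as well can bring gradient-induced persistence back. This may not hold in every lab's cells, so build in the test:

1. Compare G5555 with vehicle at the assay's dose and timing. Record phospho-AKT over total AKT, spreading, and cortactin rings in at least 100 cells per replicate.
2. Whatever those show, prepare vehicle, G5555, 10 µM LY294002 and both, each with and without gradient. Add drugs an hour before tracking.
3. Calculate net displacement over path length for equal durations, and subtract each treatment's no-gradient value.
4. Confirm that this response survives LY294002 alone, and that co-treatment quiets excess PI3K signalling with PAK still inhibited.
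5. Take rescue to mean that catalysis is dispensable under PI3K inhibition. Take a remaining deficit against LY294002 alone as support, short of proof, for a direct requirement.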